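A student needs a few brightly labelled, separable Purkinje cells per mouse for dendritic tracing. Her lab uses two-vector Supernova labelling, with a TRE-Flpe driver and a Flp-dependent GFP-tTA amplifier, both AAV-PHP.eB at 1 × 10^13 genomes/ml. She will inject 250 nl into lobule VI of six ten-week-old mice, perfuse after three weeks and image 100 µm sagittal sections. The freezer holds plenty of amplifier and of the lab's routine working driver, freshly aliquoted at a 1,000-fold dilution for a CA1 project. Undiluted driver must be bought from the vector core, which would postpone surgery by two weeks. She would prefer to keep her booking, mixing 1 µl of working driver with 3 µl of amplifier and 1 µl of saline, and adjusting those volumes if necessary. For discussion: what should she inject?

Her mixture dilutes the driver 5,000-fold overall, to 2 × 10^9 genomes/ml, so 250 nl delivers 500,000 driver genomes alongside 1.5 billion amplifier genomes. The amplifier looks ample, and three weeks should allow bright filling. Sagittal sections suit the flat Purkinje arbor too. What I doubt is whether enough cells will switch on.

With abundant driver, too many cells ignite and their dendrites overlap. As you dilute it, they separate while feedback keeps them bright, but eventually you get none. A cell must both receive driver and leak enough Flpe from the TRE to start the loop, and at low copy number both steps can be limiting. Extra amplifier cannot substitute for missing driver.

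Does success in CA1 put her safely above that limit? I don't think it does. Pyramidal cells there are packed several deep, whereas Purkinje cells form a single, widely spaced layer, so a small injection reaches far fewer candidates. A labelling probability that gives a nice scattering in CA1 could leave lobule VI nearly empty. Purkinje cells are large and take up PHP.eB well, which might compensate, and she needs only a few. But nothing here establishes their TRE leak, so I see too few cells as the larger risk, though not a certainty.

Could she adjust the volumes? Replacing the saline with driver gains only twofold, and even injecting working driver alone would gain just fivefold. A larger injection mainly extends the spread and adds damage. Neither lets her explore an uncertainty that may span orders of magnitude. Keeping the booking saves two weeks, but an empty result would take three weeks to discover and consume all six mice.

I would postpone and buy the undiluted driver. She should keep the 1:3:1 recipe and 250 nl injection, using driver prediluted 10-fold, 100-fold and 1,000-fold in two mice each, then adopt whichever gives a few isolated arbors. I am moderately confident that the useful dose lies above her proposed one.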